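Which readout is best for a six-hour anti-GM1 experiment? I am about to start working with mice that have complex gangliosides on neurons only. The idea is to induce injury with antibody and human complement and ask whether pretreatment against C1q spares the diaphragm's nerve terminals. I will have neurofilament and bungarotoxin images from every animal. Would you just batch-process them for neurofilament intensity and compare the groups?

A damaged terminal in this model often still stains for neurofilament at six hours, with broken pieces sitting over the endplate. Batch measurement of signal can show no benefit from C1q blockade even when it has protected the axons. Most likely the pieces supply enough fluorescence to be read as healthy, but a real drop could also be getting lost through inconsistent staining, thresholds or too few animals. Looking at shape picks up the difference in either case.

Write down your rule before you compare anything. Terminals with distinct, unbroken branches are normal, and those with fragmented or missing stain are abnormal. Have someone mask the treatments, find endplates in the bungarotoxin channel, and only then turn on neurofilament. A hundred or more per animal is a serviceable target. Be strict about bright fragments, which always go in the abnormal column.

Check that the groups had similar antibody exposure, and view your scores together with complement staining and breathing. For the main test, compare the percentage of normal terminals, with each animal contributing one number.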